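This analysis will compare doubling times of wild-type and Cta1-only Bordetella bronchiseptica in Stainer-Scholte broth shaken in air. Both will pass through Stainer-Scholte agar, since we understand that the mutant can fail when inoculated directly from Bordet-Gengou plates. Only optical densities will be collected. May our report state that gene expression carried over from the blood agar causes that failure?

No. The report can say outright that direct transfer can fail, that passage on Stainer-Scholte agar allows growth, and that established cultures double at roughly the wild-type rate in air. An effect of gene expression is conjecture, as is a shortage of living cells in small colonies, and our curves cannot distinguish them. A secondary mutation can be described as improbable. We will calculate doubling times from the passaged cultures and justify the extra plate by its effect on starting growth, without assigning a cause.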